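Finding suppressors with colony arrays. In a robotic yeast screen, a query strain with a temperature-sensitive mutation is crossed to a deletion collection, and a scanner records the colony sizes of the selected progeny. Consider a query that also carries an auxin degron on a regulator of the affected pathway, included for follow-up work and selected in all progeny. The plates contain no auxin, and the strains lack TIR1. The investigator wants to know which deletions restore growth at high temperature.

Each apparent double mutant on this array is really a triple mutant, because the tag is a genetic change too. A degron can reduce abundance without auxin or TIR1. The loss can be around tenfold, although that figure rests on thin evidence and many tags do no harm. Otherwise normal cells may barely register a loss that strongly suppresses the query mutation. Normalizing to the plate median cannot correct this, since each genotype may respond differently.

First, blot tagged and untagged cells at matched growth stages, using an antibody against the regulator itself. An anti-tag antibody would miss the reference. Next, pin the wild type, the query mutant, each leading deletion and the corresponding double mutants, all with and without the tag. Within each background, subtract the query mutant's growth from the double mutant's, using independent cultures to estimate error.

Rescue that survives removal of the tag belongs to the deletion. Improved growth of the tagged query alone identifies the tag as a suppressor. Rescue that requires both changes should be reported as a joint effect.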